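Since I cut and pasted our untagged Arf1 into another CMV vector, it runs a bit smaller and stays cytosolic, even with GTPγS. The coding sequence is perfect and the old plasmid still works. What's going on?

My bet is that translation now starts at an internal methionine, probably Met18. That removes about 2 kDa, including the myristoylated glycine and amphipathic helix, so the protein can still bind GTPγS but cannot anchor to membranes.

The likeliest cause is that subcloning changed the bases just before the ATG, losing the Kozak sequence or carrying in a short remnant, and letting ribosomes scan past the proper start. Next is an out-of-frame upstream start codon brought in with the polylinker, which can make them bypass it. NcoI, NdeI and SphI sites all contain one. Compare both plasmids from the transcription start through the first few codons, though a troublesome remnant may not look obviously wrong.

Either way, reclone without the leftover bases, using a forward primer with only a clamp, the cloning site, a strong Kozak sequence and the start of Arf1. Leave no upstream start codons, or carry over the old plasmid's entire leader. Keep Gly2 intact and don't add an N-terminal tag, since myristoylation needs that glycine exposed.

Run old, new and repaired constructs beside an empty vector control and a deliberate Met18 start on a 15% gel, probing with an antibody that recognizes something beyond the N terminus, then repeat the membrane binding. Your short band should match the Met18 control, with the repaired protein above it. If you want proof, intact mass will identify the start site. If the short band persists after recloning, check for cryptic splicing by RT-PCR, and use the old plasmid meanwhile.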